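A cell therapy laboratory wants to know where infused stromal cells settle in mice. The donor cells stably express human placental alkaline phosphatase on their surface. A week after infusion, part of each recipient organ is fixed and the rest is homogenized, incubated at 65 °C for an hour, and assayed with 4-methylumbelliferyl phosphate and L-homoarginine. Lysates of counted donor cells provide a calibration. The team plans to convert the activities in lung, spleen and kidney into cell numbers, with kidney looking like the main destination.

The apparent destination is kidney, an organ that in mice can keep high phosphatase activity of its own through this heating and inhibitor treatment. The calculation must allow for enzyme that no donor cell supplied.

Begin by converting each slope to an enzyme amount with placental phosphatase standards and dividing by protein. Call the result Y. If there are n donor cells per milligram of tissue protein, each carrying an amount q of reporter, then Y = nq + b, where b is the surviving host activity.

The planned conversion gives Y/q = n + b/q. It thus counts b/q cells that do not exist, and can rank a kidney with no graft above a colonized lung. Neither buffer nor spleen can supply the correction, because b depends on the organ.

To isolate b, set n to zero. Infuse several matched mice with vehicle alone and process all their organs beside those of the recipients. For each organ, calculate D = mean recipient Y minus mean vehicle Y.

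The groups are independent, so the standard error of D is √(s₁²/m₁ + s₀²/m₀), where s is each group's standard deviation and m is its number of mice. Multiply by the appropriate t value to obtain the confidence margin. High, variable background widens this interval and can conceal a small graft.

Next, seek independent evidence. Stain the fixed tissue, whole and sectioned, beside vehicle tissue and a known positive, or assay reporter mRNA. Only when a renal excess has this support should you calculate n = D/q, which assumes that expression per cell is unchanged after infusion.

If both groups read similarly high and staining is negative, assign the signal to background and explain its exclusion from the ranking. If controls are unavailable, leave renal engraftment unresolved.

The evidence for this background is limited, coming mainly from male C57BL/6 mice, and provides no standard value for b. Measure it under your own conditions.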